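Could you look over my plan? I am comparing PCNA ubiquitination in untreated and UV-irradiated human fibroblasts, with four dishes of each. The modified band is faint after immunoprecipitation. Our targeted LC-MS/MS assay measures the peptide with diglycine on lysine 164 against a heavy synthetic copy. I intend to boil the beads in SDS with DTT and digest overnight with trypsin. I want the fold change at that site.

Go ahead as planned. A faint conjugate needs gentler handling when ubiquitin is attached through cysteine, serine or threonine, because heat and prolonged mild alkalinity can break those linkages, and DTT cleaves thioesters. Your target is a lysine isopeptide, which tolerates this preparation.

Process all dishes identically, remove the SDS before digestion, and add equal amounts of heavy peptide. Alkylate with chloroacetamide, since iodoacetamide adducts can mimic diglycine. Normalise each light-to-heavy ratio to total PCNA, measured from peptides away from the site, then divide the irradiated mean by the untreated mean.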